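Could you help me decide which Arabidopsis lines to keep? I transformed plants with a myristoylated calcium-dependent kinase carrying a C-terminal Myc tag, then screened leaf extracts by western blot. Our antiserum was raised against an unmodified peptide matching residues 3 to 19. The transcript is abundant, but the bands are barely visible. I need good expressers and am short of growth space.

Discarding these lines now could cost you your best expressers. Sera like yours can barely detect myristoylated protein, even when it is denatured and the immunogen excludes Gly2. Your faint bands may represent only the unmodified minority.

Reprobe with anti-Myc and rank the lines by that signal. Because this warning rests on one antiserum, check yours by blotting dilutions of confirmed myristoylated protein and a Gly2-to-alanine control with both antibodies. If the serum favors the control at matched Myc signal, stop using it to judge expression.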